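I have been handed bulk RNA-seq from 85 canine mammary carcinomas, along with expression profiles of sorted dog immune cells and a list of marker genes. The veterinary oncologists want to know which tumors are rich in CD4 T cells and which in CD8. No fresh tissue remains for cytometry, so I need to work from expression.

Ordinarily I would trim the references' highest genes and run linear-scale nonnegative least squares. But markers extreme only in tumors survive that trimming, dominate squared error, and can trade CD4 signal against CD8. If the estimates correlate at r ≤ -0.3, I will find each tumor's most expressed remaining marker, delete their union from all tumors and references, and refit, repeating until r exceeds -0.3. Merging the subsets is my fallback if anticorrelation persists or markers run out. Passing this heuristic cutoff proves nothing about accuracy, so I will request subset staining.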